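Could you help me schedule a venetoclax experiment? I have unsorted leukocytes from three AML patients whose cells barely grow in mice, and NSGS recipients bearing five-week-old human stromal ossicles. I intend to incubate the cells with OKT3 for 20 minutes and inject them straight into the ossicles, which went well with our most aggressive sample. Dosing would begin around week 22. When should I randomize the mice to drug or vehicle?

Randomize once leukemia is confirmed, but first switch to intravenous injection, or your mice may never reach dosing. After local injection, T cells can escape OKT3 and cause graft-versus-host disease before weak AML establishes. Your aggressive sample may have masked this. Intravenous cells colonize ossicles about equally well, without irradiation.

Incubate with 1 µg OKT3 per million cells, leave unwashed, and inject 0.4–1.0 million per mouse. Evidence is thin and laboratories disagree, so pilot a weak sample, tracking CD3 and myeloid markers separately and examining ossicles even when blood is negative.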